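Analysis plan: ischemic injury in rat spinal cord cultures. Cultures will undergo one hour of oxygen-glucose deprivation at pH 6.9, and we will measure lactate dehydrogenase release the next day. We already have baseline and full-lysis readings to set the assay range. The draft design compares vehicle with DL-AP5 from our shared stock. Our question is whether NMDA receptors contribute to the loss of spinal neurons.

We will substitute 50 µM D-AP5, because the racemate's L-isomer potentiates acid-sensing ion channel 1a (ASIC1a) at this acidity and might conceal protection. Glutamate potentiates the channel too, and blockers with no direct action can increase its accumulation during deprivation, worsening death.

We will therefore compare vehicle and D-AP5, each with and without the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL. We will match final pH within 0.02 units and assay glutamate in every group. Protection that emerges only under ASIC1a inhibition will be read as suggesting a masked NMDA receptor contribution.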